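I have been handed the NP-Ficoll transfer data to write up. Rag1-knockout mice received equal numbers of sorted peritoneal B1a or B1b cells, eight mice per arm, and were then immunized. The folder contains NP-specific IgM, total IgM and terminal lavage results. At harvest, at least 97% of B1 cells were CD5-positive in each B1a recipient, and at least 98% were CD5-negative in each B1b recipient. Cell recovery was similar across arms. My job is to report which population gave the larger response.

The natural first move is to compare NP-specific IgM between the arms. Does anything stand in its way?

That comparison misleads when animals given B1a cells come to hold many B1b cells too, through CD5 loss or expansion of sort contaminants. Antibody from CD5-negative cells then gets credited to B1a, and I would have to relate each animal's titer to its two subset counts. Laboratories differ on how much this happens, so it is something to look for in one's own harvest staining.

Here, every mouse finished with at least 97% of its B1 cells matching the sorted phenotype. The arm labels describe what the animals carried, and I can use them as they are.

I will plot log titers by arm, run Welch's t-test, and report the ratio of geometric means with its 95% confidence interval. Total IgM will go alongside to show functional reconstitution. One sentence on harvest purity and cell recovery will complete the write-up.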